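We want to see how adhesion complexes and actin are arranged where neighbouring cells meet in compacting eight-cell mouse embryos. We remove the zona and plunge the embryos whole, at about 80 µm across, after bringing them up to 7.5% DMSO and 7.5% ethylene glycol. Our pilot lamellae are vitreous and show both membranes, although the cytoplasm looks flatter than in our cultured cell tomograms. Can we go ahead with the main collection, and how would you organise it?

A hasty verdict would take the flat cytoplasm as a reason to cut the cryoprotectant sharply, and you would risk crystalline ice at the very contacts you want to see. These agents do cost contrast. That cost is avoidable when the whole-embryo recipe is applied to isolated 35 µm blastomeres, which vitrify at 2.33% of each, though not at 1.75%. For those cells you should work down to the lowest reliable dose.

Your specimens are whole 80 µm embryos, which cool more slowly, and separating them would destroy the junctions. The standard 7.5% of each is appropriate, so go ahead.

1. Expose the embryos to acidic Tyrode's solution for roughly 10 seconds to take off the zona, and move them through five drops of KSOM. Use no trypsin treatment.
2. Load both cryoprotectants in KSOM in stages. Use 1.75% of each for 3 minutes, 2.33% for 3 minutes, 3.5% for 6 minutes and 7.5% for 3 minutes.
3. Transfer the embryos in 2–3 µL of the last solution to glow-discharged 200-mesh gold R2/2 grids, leaving plenty of room between them.
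4. With the chamber at 25°C and 95% humidity, blot for around 6 seconds, or keep your pilot setting, and plunge into liquid ethane.
5. Position each lamella across a boundary between cells, and mill it as thin as you can while keeping it intact.
6. Check each lamella for crystalline reflections, then record tilt series where both membranes are visible.
7. Trace the membranes and filaments, sampling contacts from several embryos so that one specimen does not dominate your description.

Whole embryos are slow to mill, so budget for only a few usable tomograms from each, and refine that figure from your pilot yield. If you later average the complexes, plot inverse squared resolution against the natural logarithm of particle count and extrapolate to see how much more material you need.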